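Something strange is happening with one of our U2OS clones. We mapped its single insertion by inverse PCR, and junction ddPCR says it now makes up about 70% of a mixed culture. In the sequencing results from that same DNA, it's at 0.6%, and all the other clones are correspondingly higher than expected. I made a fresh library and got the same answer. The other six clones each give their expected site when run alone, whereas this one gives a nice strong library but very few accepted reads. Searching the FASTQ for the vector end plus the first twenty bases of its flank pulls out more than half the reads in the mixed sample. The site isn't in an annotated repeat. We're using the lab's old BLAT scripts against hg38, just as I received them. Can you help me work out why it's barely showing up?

My best bet is the scripts' identity cutoff, often 95% across the whole read. This clone's reads all share one flank, so a local difference between U2OS and hg38 could make nearly all of them fail together. Your FASTQ search shows that the loss is computational, and the other clones rise because the total shrinks.

To check, BLAT twenty full-length, trimmed reads against the scripts' own reference, and look at the unfiltered hits:

- If there is one good hit, check the identity and alignment-start cutoffs, since extra junction bases can also fail it. Rerun at 95%, 80% and no identity cutoff, lowering BLAT's own minIdentity too, and see whether the clone jumps.
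- If they tie between a chromosome and an alt or fix contig, rebuild the reference from a no-alt analysis set.
- If they tie between X and Y, the site is probably pseudoautosomal. The analysis set fixes this too by masking the Y copy.
- If they tie elsewhere, suspect a segmental duplication, which RepeatMasker won't flag. Report it separately as ambiguous.

If identity is responsible, switch to BWA-MEM and filter on mapping quality and an intact junction, since loosening BLAT can add noise and restore only some reads. Test the settings on all seven pure clones.

If it's still unclear, follow those reads through each intermediate file to see where they vanish. Meanwhile, you can estimate abundance by counting all seven junction sequences directly.

After the fix, this clone should return to roughly 70% by reads or unique molecular identifiers. Shear-length counts may stay lower because large clones exhaust the available lengths. Rerun older samples too, since they may have lost sites the same way.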